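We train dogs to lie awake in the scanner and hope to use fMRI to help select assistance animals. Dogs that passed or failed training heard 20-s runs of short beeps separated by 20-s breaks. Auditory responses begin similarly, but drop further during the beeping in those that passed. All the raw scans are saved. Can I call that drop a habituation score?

**Top answer:** First find out whether the successful dogs also fall further below baseline during the breaks. BOLD undershoots after each beep, and closely spaced undershoots add together. Deeper ones produce a bigger drop from the same starting peak, even in dogs that habituate equally.

Express the signal as percent change from the last 4 s of rest, making sure it has levelled off. Extract the peak (about 4–6 s after onset), plateau (12–20 s) and post-block dip (26–30 s), checking these times against the all-dog average. Compare groups on each and on the drop. Then do the key test: does the plateau still differ between dogs matched on dip? If so, and peaks are comparable too, habituation is more plausible. If not, these data cannot separate the explanations.

Evidence for this account is limited, so simulate your design. Convolve a positive-then-negative event with a single-gamma filter peaking at 5 s, then with your beep train. Leave out adaptation and vary only the negative amplitude to mimic each group's dip. If your gap appears, undershoot is a candidate explanation, though only qualitatively.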